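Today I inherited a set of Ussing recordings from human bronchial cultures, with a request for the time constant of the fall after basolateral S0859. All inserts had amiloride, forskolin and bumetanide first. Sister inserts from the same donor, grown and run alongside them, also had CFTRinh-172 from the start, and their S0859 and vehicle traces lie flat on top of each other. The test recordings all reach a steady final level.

A quick fit would misjudge τ if S0859 were also evoking the brief rise, attributed to calcium-activated chloride channels, that it can produce in bronchial cultures. That rise survives CFTR block, however, so it would show in the sister inserts. They match vehicle, which leaves me nothing to exclude, suppress or subtract.

I will fit I(t) = I∞ + A·exp(−t/τ) from the end of mixing, with I∞ the final level and A the amplitude. After looking over the residuals, I will report τ as apparent, because it includes drug access.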